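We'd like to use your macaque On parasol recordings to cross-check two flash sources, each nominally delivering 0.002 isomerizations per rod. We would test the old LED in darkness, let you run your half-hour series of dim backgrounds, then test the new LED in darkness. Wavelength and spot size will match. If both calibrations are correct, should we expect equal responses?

Your detector is alive and will be put to other work between readings. Such detectors can remain changed by the interval, much as bacteria from still and shaken starters go on to form different amounts of biofilm in identical wells.

Our backgrounds are that interval. They appear to loosen a nonlinear suppression that normally keeps dark gain just under its peak. The new LED could therefore look brighter, by an amount we can't predict, and you might wrongly turn it down.

Dark responses before and after backgrounds aren't interchangeable, even with negligible bleaching. Let's interleave both LEDs in fresh tissue before any background. To follow stability afterwards, we'll repeat one fixed flash on a steady background near 0.05 isomerizations per rod per second, starting immediately and returning after every test background.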